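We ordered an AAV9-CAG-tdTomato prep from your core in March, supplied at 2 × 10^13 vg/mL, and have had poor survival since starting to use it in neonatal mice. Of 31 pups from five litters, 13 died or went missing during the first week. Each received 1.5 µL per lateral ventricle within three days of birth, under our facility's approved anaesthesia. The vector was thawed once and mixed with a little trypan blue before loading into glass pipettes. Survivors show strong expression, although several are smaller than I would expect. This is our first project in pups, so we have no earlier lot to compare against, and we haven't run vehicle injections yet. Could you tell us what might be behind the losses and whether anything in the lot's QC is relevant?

Losing 13 of 31 is well above what this procedure should cost. I'd look first at anaesthesia and recovery, with vector dose a close second given the small survivors. A faulty lot is less likely, but can't be excluded without controls.

1. Anaesthesia or poor maternal care usually causes losses within 48 hours. Which agent did you use, and at what age in each litter? Injectable mixtures, even approved ones, are poorly tolerated by newborns, so ask your vet about isoflurane or brief hypothermia. With medetomidine, midazolam and fentanyl (MMF), pups under roughly 48 hours old can wake normally and die 12 to 24 hours later. Return pups warm and active within about twenty minutes, and check for milk spots that evening and next morning.
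2. Overexpression would better explain poor growth and deaths after several days. Undiluted, your dose is about 6 × 10^10 vg per pup, which is substantial with CAG, and AAV9 also reaches the heart and liver. Try a tenfold dilution, or hSyn if you only need neurons.
3. Injection injury can cause early deaths or later hydrocephalus. Your volume is normal, but deliver it over about a minute, and section a small survivor to look for enlarged ventricles. Keep trypan blue sterile and at about 0.05%.

On QC, endotoxin is the most relevant result, followed by sterility, purity, empty capsid fraction and titre method. Send us the lot number so we can check which were measured and whether other users have reported problems. Strong expression shows that the vector is active but says nothing about contamination, so keep an aliquot frozen for testing. A single thaw is fine.

The quickest test is to split two or three litters at P1 (48 to 72 hours after birth if using MMF) between anaesthesia only, vehicle with dye and diluted vector, marking the pups and weighing them daily. Losses in all groups point to anaesthesia or the dam, and losses in both injected groups to technique or dye. If only vector pups suffer, we should test for endotoxin and compare another lot. If all thrive and expression is adequate, simply keep that age and the lower dose.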